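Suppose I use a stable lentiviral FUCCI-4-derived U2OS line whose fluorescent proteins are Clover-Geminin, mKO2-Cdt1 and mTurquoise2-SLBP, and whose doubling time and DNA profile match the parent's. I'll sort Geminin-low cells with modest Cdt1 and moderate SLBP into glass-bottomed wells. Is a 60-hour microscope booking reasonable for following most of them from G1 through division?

**Best answer.** Prolonged observation raises the question of whether the probe changes the pace. In chilled plants, frequent measuring flashes can apparently depress the photosynthesis they report, possibly by overloading it.

With FUCCI-4, the reported slowing involves stable expression of H1-Maroon1, which may disturb chromatin and would make a normal schedule too short. Your line lacks that fusion and grows like its parent. It is the three-reporter design that works in U2OS for movies of this length. Your gate also misses the brightest Cdt1/SLBP cells, which are often quiescent or senescent.

Book the 60 hours and use the line as it stands. Expect most G1 cells to complete a cycle within about 32 hours, leaving ample margin, and segment nuclei on the three merged channels as usual.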